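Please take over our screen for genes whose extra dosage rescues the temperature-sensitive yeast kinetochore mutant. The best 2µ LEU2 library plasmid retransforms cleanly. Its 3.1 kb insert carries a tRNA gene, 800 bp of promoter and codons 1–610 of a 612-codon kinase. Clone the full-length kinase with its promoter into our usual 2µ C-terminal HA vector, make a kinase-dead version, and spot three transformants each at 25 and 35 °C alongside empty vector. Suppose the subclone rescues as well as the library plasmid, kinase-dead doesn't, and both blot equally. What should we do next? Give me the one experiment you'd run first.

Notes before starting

The screen is meant to find genes whose extra dosage rescues, so I need to know whether growth at 35 °C reflects more of the normal protein. The tRNA gene was the obvious rival explanation, but the subclone leaves it behind and rescues just as well. A promoter titrating some DNA-binding factor is also out, because the kinase-dead plasmid carries the same 800 bp and does nothing.

Could the dead version simply be unstable, or the rescue come from revertants? Equal blots argue against the first, and clean retransformation plus three transformants each makes the second very unlikely. I accept that this kinase's activity is needed.

What protein have we actually tested, though? The library insert stops at codon 610, so its product lacks two residues and presumably runs on into vector sequence. The subclone restores those residues and then attaches HA. They look like independent confirmation, yet neither ends the way the native kinase does. Two residues would rarely matter for folding, but prenylation motifs, peroxisomal targeting signals and C-terminal degrons depend on being at the very end, and either truncation or tagging can disable them. Both plasmids could therefore make a mislocalised or stabilised kinase that rescues where extra wild type would not. The blot can't address this, since it compares two tagged proteins. Both constructs also lack the native 3′ UTR.

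Most kinases tolerate a tag, so I think ordinary dosage suppression is still the likelier answer. But it is the screen's central claim, it remains untested, and one cloning step would settle it before we spend months on substrates.

I'll first put the untagged, full-length gene, with its own promoter, stop codon and terminator, into the same 2µ backbone, and spot three transformants at 25 and 35 °C beside the HA subclone and empty vector. If it rescues, we have a dosage suppressor. If only the tagged version does, the altered end of the gene becomes the thing to study.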